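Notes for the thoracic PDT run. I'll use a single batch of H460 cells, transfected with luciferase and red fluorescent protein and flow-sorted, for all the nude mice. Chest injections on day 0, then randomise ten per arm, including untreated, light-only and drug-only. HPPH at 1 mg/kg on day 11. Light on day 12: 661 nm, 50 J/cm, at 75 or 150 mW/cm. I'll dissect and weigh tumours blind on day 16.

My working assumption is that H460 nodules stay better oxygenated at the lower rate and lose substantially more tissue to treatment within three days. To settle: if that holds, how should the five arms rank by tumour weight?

Let's put the two exposures side by side. Both deliver 50 J/cm, taking about 11 minutes at 75 mW/cm and 5.6 minutes at 150 mW/cm. HPPH needs oxygen to do its damage, and we are assuming that the slower delivery preserves oxygen and removes substantially more tumour by day 15.

Could the reporters change that? Luciferase and red fluorescent protein are foreign and may affect growth, but nude mice lack most of the T-cell response that would target them. They retain innate immunity, yet every arm gets the same sorted batch before randomisation. To reverse the order, we would need a reporter effect that strongly favoured killing at the higher rate within four days, and we have no good reason to expect one.

We should also ask whether the difference survives until weighing. Oedema and dead tissue add weight, and surviving H460 cells regrow quickly. However, our assumption is actual tissue loss, and we dissect only one day after that three-day window. Swelling or regrowth could narrow a substantial gap, but is unlikely to close it so quickly.

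So we expect the lightest tumours with HPPH plus 75 mW/cm, followed by HPPH plus 150 mW/cm. Untreated, light-only and drug-only should be heaviest and roughly tied, since neither unilluminated HPPH nor this light alone should remove much tumour. How far the 150 mW/cm arm falls below those controls depends on how much activity it retains.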